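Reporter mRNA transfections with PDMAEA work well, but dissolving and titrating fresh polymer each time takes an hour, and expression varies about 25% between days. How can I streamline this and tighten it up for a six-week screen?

Make one acidic master stock and freeze single-use aliquots. PDMAEA hydrolyses quickly near neutral pH and above, so your daily titration may itself be causing some of the variation. Mild acid slows this less than you'd expect from the pH, so don't count on a liquid stock lasting six weeks.

1. Dissolve enough for the screen plus 50% in ice-cold dilute HCl, finishing at 1 to 2 mg/mL and pH 3 to 4. Sterile filter, aliquot, snap freeze and store at −80 °C.
2. Aliquot a single mRNA lot too, and reserve one lot each of serum and assay reagent.
3. On the day, thaw on ice and dilute into your usual complexation buffer immediately before mixing. Check once that the buffer absorbs the acid, and you can drop the titration.
4. Fix the N/P ratio, mixing order and complexation time, say 15 minutes, staggering batches so that every plate gets polyplexes of the same age.
5. Seed by count from a narrow passage range, aiming for 70 to 80% confluence, and read at a fixed time.
6. Put four to six wells of a reference PDMAEA formulation on every plate and normalise to them. A commercial lipid control helps separate cell drift from polymer drift.

Before starting, compare frozen against fresh on three days. If frozen underperforms, use freeze-dried aliquots of the hydrochloride, stored desiccated. Some raw variation will remain, as 25% is ordinary for transfection, so judge by the normalised values and repeat hits on another day.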